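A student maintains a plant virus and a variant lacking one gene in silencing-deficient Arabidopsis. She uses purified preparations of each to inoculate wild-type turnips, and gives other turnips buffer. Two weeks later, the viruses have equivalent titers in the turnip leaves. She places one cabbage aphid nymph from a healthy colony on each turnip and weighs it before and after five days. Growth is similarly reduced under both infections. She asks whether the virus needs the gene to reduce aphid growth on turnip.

Question 1. When can a silencing-deficient host undermine this sort of comparison?

It can do so when the insects feed on it as a stand-in for the normal host. The mutation that evens out titers may also change why they grow badly, for example from deterrence to toxicity. Feeding recordings and recovery on healthy plants are then needed to find which treatment reproduces normal infection.

Question 2. Does that concern apply to her experiment?

It does not, because the mutant Arabidopsis only supplied inoculum. Every measured aphid fed on wild-type turnip, the host she cares about, and the titers matched there unaided. No host mutation could have altered what the aphids experienced.

Question 3. How should she analyze and report the data?

She should calculate (ln final weight − ln initial weight)/5 for each aphid and compare the three groups by analysis of variance, with confidence intervals. Provided the difference between viruses is tightly bounded near zero, she can report that reduced growth on turnip does not require the gene. That claim needs no further assay.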